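An implant-shaped hole in a stained tissue section looks like evidence of resorption. With polyurea-crosslinked silica aerogel, however, the implant slice readily washes off ordinary adhesive slides, possibly because the stiff, porous solid barely touches their coating.

Rinsing likewise tends to lower the multi-day output of adherent 293T producer cells. It probably loosens them, although detachment doesn't explain every decline. In both cases, material lost during liquid handling can be mistaken for biology.

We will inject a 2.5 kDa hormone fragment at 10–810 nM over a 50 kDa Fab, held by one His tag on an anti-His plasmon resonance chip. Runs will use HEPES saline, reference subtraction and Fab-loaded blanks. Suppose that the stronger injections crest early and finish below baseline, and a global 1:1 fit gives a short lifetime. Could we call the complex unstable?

That reading assumes that a weakly anchored layer is all still there. If some leaves, its absence is credited to the process under study.

| Attached material | Exposure | Tempting conclusion |
|---|---|---|
| Aerogel slice | Staining | Implant resorbed |
| Cell layer | Rinsing | Cells produce poorly |
| Fab | Antigen injection | Peptide leaves quickly |

Each Fab weighs as much as twenty peptides, so slight loss should inflate the fitted dissociation rate, kd. Instability would not be established.

The peculiarity of this system is that antigen binding itself appears to release Fab, by an unproven mechanism. Antigen-free blanks therefore miss it. After ruling out binding to the reference, refit the phases separately:

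- Cut association before the downturn and fit an exponential. The slope of observed rate against concentration gives ka.
- Fit dissociation to R = A × exp(−kd × t) + offset, allowing negative offsets.
- Confirm that kd doesn't rise with concentration before quoting a lifetime.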